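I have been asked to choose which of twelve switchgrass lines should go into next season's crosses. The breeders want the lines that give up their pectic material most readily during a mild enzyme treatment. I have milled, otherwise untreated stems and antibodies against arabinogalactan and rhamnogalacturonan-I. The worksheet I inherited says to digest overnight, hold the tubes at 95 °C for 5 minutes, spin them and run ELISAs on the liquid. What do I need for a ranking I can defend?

Above all, I must end these digests on ice. Five minutes at 95 °C can remove much of the very signal I am ranking, probably because the glycans are attached to proteins that precipitate. I might end up selecting parents for what survives heating. Identical treatment would only hide the loss, and I have no correction factor.

So I will chill for 5 minutes, spin at 4,000 × g for 15 minutes at 4 °C, and use low-binding 0.2 µm filters. Snap-frozen aliquots go to −80 °C until I thaw them on ice for coating. Since the breeders care about release, every line gets the same dilution.

I need enzyme-only blanks, replicate no-enzyme controls and an extra heated control set. The evidence for the loss is limited, so that set will show its size in my material. Heat is acceptable only for antibody groups where heated and unheated controls agree within replicate variation.

Chilled enzyme can resume work as plates dry. I will therefore coat a clarified control containing soluble substrate, with and without freshly added enzyme, and look for a drop.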